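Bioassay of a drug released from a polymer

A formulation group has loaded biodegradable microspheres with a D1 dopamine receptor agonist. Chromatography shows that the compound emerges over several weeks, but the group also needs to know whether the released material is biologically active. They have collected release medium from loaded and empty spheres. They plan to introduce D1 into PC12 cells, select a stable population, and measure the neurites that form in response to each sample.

The host cell complicates this assay because it stores and releases dopamine. Once it expresses D1, it extends neurites without added agonist, and stable selection does not remove the behavior. In ordinary medium, samples from loaded and empty spheres may therefore look alike. The remedy is to block the receptor during culture and deplete dopamine during testing.

1. Include 10 µM haloperidol, which blocks D1 at this concentration, from transduction onward. Culture on collagen I in RPMI with 10% horse serum, 5% fetal bovine serum and glutamine.
2. Seed assay plates without withdrawing the haloperidol.
3. Wash thoroughly the following day. Any remaining antagonist would make the released drug seem weaker.
4. Change to medium with 10 µM reserpine, which prevents dopamine uptake into vesicles. Maintain it in sample and blank wells until the end, or spontaneous growth will restart.
5. Add the release samples, using empty-sphere medium as the blank and 10 µM SKF81297 as the positive control. Measure neurite length per cell after 48–72 hours.
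6. Calculate activity as length with reserpine plus sample, minus length with reserpine plus blank.

Use a pilot to choose the wash count and any reserpine pretreatment, aiming for healthy cells, little background and a strong positive control.

Several controls support the interpretation. Untreated D1 cells should bear clearly more neurites than parental cells. Either reserpine or SCH-23390, alone at 10 µM, should suppress the excess. If only SCH-23390 does, suspect incomplete depletion or constitutive receptor activity. Recovery with agonist shows that reserpine has not simply poisoned the cells, and that recovery should be sensitive to 10 µM U0126 but not to 30 µM H89.

Self-stimulation is inferred from drug effects in one line, without dopamine measurements. The doses are starting points and have not been validated for ranking potencies.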